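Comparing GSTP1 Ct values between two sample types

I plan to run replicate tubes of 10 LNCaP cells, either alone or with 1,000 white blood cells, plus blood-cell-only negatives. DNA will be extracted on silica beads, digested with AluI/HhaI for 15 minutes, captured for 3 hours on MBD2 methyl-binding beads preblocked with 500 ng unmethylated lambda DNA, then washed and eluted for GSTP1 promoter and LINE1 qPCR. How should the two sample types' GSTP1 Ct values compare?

The amounts are the place to start. Ten LNCaP cells hold roughly 0.1 ng of DNA and, being near tetraploid, about 30 to 40 GSTP1 copies, essentially all methylated. A thousand white cells add about 6.5 ng, including 2,000 essentially unmethylated GSTP1 copies and plenty of methylated repeats.

Could those repeats crowd the target off the beads? MBD2 preparations are typically sized for hundreds of nanograms of input, so you would need tens of times more blood DNA to approach capacity. The lambda DNA binds weakly and is the same in both tubes, and densely methylated GSTP1 fragments compete well over three hours.

Unmethylated GSTP1 could instead leak through and lower the mixed sample's Ct. A one-cycle shift would require about 2% of the blood copies to survive both digestion and washing. A few units of rapid-acting HhaI are a large excess for 7 ng, even in 15 minutes. Provided the amplicon spans an HhaI site, even 5% escaping digestion and 1% carrying over would leave about one copy. Your blood-only tubes measure this directly.

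The most plausible difference comes from extraction, where blood DNA could act as a carrier before any lambda is present. Recovery would have to double to gain one cycle. Some benefit is possible, but silica beads can recover subnanogram DNA reasonably well, and with perhaps 5 to 20 copies reaching each reaction, cell counting and sampling already contribute about a cycle of scatter.

I would expect similar GSTP1 Ct values in the two sample types, roughly in the low to mid 30s without preamplification and with means within about a cycle. Any small advantage would probably favor the mixed tubes. Blood-only tubes should be negative or sporadically very late, while LINE1 should appear roughly six cycles earlier in the mixed tubes because it follows total methylated DNA.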